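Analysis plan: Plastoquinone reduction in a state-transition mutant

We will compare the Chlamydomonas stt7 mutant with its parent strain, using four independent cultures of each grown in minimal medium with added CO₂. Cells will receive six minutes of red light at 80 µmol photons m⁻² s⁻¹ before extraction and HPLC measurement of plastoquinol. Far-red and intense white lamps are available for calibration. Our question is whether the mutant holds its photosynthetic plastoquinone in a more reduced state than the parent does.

The primary outcome will be F, the reduced fraction of total plastoquinone. Scaling between references will be secondary because brief saturation sets no ceiling for a six-minute treatment. It may reduce about half the total, whereas minutes of moderate light can reduce about two-thirds. Capping the scale could therefore erase a real difference between strains.

1. We will collect 10–15 million cells per glass-fiber filter, illuminate them there for matched treatment times, and grind them in dry-ice-cold ethyl acetate under the same light.

2. Each strain will have its own oxidized reference, F_ox, from ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU.

3. Its reduced reference, F_red, will come from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added one minute earlier. Agreement will support saturation of the rapidly accessible pool only. Two-hour dark incubations, aerated and anoxic, will independently check the low and high references.

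4. We will split every extract and reduce one aliquot with 5 mM NaBH₄. F is the untreated plastoquinol signal divided by the treated signal.

5. We will compare strains on F and tabulate it with both references and the light spectrum, intensity and duration.

6. We will then calculate the index 100 × (F − F_ox)/(F_red − F_ox), propagating uncertainty from all three terms because the denominator may be only about 0.3. Values above 100% will be retained unchanged and interpreted as reduction beyond the calibrated pool. Lower values will not be read as literal thylakoid percentages either.

7. Any overshoot will prompt a time course with total plastoquinone per cell to test for recruitment or synthesis. Exchange with storage pools is the likely explanation, but it remains an inference.

Fluorescence qL will not serve as validation, since it can remain near one despite strong plastoquinone reduction.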